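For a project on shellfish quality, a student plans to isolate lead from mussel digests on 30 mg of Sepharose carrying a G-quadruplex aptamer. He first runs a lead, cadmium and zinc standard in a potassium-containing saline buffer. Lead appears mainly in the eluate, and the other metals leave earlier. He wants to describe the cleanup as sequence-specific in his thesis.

Question 1. Does the clean separation justify that description?

No. Potassium saline can remove competitors while lead still binds unrelated DNA. He needs a parallel poly-T cartridge. Cutting the salt would not help, because dilute media favour indiscriminate retention of divalent metals.

Question 2. How should he repeat the extraction?

Above all, he should suppress background binding with 5 mM MgCl₂ alone at pH 6.0. Using that medium at 4 °C, he conditions with 5 mL, loads 1 mL containing 30 ng per metal, and washes with 5 mL. Three seven-minute soaks, each in 250 µL of room-temperature 1 mM EDTA at pH 6.0, then release the lead. He measures each metal in every fraction.

Question 3. What would support his claim, and how far would it extend?

Around 80% of loaded lead should elute from the aptamer and only around 10% from poly-T, with cadmium and zinc largely removed. Performance in mussel digests is not established, and their acid and salts alter the medium. He should retest both cartridges with spiked, pH-adjusted digest, expecting copper to accompany lead.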